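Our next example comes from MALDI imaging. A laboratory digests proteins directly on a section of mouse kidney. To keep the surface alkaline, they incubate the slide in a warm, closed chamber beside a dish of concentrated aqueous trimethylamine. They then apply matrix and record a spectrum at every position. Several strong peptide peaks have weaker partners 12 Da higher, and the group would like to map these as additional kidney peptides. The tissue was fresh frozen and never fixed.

Before you give those partners names, think about the dish. Treating each mass as a separate tissue peptide assumes that the base only changed the pH. Yet trimethylamine can contain formaldehyde even when newly purchased or distilled. Formaldehyde is volatile, and when it condenses with a peptide's N-terminus, the net gain is one carbon, or 12.000 Da. That happens before ionization, so using a laser offers no protection. With triethylamine you would look for 26.016, and with tripropylamine for 40.031.

So fragment a pair. If the heavier member has the same y ions but b ions 12 Da higher, you probably have one peptide in two forms. Then prepare adjacent sections with a different kind of base, with the original trimethylamine, and with trimethylamine that has stood for 20 minutes at room temperature with 7–9 mol% n-propylamine. The primary amine ties up the aldehyde.

The support for this treatment is limited and comes from solution work, so those slides are your test. Partners that appear only with untreated trimethylamine should be assigned to sample preparation.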